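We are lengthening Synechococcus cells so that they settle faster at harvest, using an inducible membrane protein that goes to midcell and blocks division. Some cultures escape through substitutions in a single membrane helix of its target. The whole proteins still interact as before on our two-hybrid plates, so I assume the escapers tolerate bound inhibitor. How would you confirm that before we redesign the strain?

First find out whether the inhibitor still reaches midcell, because helix substitutions can abolish recruitment without changing whole-protein two-hybrid colour. Rebuild each allele at its native locus, replacing every chromosome copy. Score fluorescent inhibitor at separately marked rings, and verify comparable levels of intact fusion. Next, seek a stable inhibitor fragment that localizes alone, even if it blocks nothing, and rerun your plates with both fragment and whole protein. Vacant rings, weaker fragment interaction and normal uninduced length point to lost recruitment. Tolerance becomes worth testing if the inhibitor still arrives.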